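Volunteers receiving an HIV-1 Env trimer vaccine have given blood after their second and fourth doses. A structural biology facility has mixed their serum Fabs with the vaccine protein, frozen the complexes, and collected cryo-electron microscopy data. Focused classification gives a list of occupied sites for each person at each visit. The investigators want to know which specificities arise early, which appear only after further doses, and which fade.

Each Fab density in such a map is the outcome of several filters. The antibody must bind, remain attached during purification, leave the trimer intact, and occupy enough particles to be classified. A scarce antibody can fail the last test, however sharp the final reconstruction.

The list from the vaccine trimer at visit t, V(t), is thus only part of the true repertoire. Because boosting can shift antibody proportions, a site can enter or leave V(t) while being targeted throughout.

A trimer from a related strain filters the same mixture differently. It loses strain-specific binders while retaining conserved sites, and it can reveal overlooked responses, particularly on gp41. Its list, R(t), is also incomplete, since apex and other gp120 responses may drop out. The minimum repertoire is therefore U(t) = V(t) ∪ R(t), which is obtained as follows.

1. Select a stable, native-like trimer that no volunteer received. Confirm that it conserves the relevant sites and binds the sera in ELISA, since it adds little without cross-reactivity.
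2. Divide the Fabs from every person and visit between the two trimers in separate incubations. This is the essential step.
3. Purify by size exclusion, then freeze and process the samples alike, aiming for similar particle counts.
4. Record the sites and any disassembly by person, visit and probe, and form U(t).
5. Compare visits using V, R and U. A supposedly late response already present in the early R list was elicited early.
6. If a serum neutralizes another strain, map it on that strain's trimer too.
7. Test decisive negatives by competition or epitope-mutant binding, and repeat the vaccine complex to gauge sampling variation. Consider a third trimer if the second added sites.
8. Describe the remaining blanks as undetected with the trimers used.

The supporting evidence is sparse and comes from negative staining, and the mechanism is unconfirmed. Count the sites found only in R(t) to learn the gain in your own cryo-EM samples.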